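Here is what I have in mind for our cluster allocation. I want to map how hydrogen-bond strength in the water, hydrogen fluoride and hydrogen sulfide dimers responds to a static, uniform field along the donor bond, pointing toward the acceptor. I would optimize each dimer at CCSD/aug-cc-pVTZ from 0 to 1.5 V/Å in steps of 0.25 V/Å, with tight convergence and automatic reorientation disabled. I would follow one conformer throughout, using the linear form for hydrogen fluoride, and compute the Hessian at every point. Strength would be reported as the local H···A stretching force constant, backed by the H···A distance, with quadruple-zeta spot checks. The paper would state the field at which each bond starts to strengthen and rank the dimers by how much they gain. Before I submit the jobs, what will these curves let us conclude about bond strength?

Your force constant and distance both describe the bottom of the well, so their agreement will show that a contact becomes stiffer and shorter. The cost of breaking it also depends on what the separated molecules do, and in a field each can turn to align its own dipole.

That matters unequally here. With a water donor's O–H along the field, its dipole sits about 52 degrees off axis. Once released, it gains roughly 0.15 eV by turning at 1 V/Å, against a zero-field binding energy near 0.22 eV. For hydrogen sulfide, the same estimate gives about 0.06 eV, comparable to its entire binding energy. Mutual polarization favors the dimers and will offset some of this, but either could stiffen while becoming no harder, or even easier, to separate. In linear hydrogen fluoride, both molecules are already aligned and gain nothing by turning.

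Linear hydrogen fluoride has a different complication, because it is a saddle point at zero field. Your Hessians will reveal that, and its gain will be relative to a constrained starting structure. Disabling automatic reorientation also only fixes the coordinate frame, so keeping any donor bond along the field is itself a constraint.

I am less worried about numerical error, given tight convergence and the quadruple-zeta checks. Those checks should also help expose electron density escaping into diffuse functions, most plausibly for hydrogen sulfide at the top field. Proton transfer would be evident in the geometries. Neither check, though, connects curvature to well depth.

I am confident that these curves can establish stiffening along your chosen geometries, with onsets resolved to about 0.25 V/Å. They cannot establish when binding strengthens, and there is a real risk that the energetic ranking differs. Before submitting, add each monomer, optimized and free to align at every field, and calculate counterpoise-corrected dissociation energies against those references. These jobs are cheap beside the dimer Hessians. Base the onset and ranking on those energies, and report the force constants as local stiffness.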